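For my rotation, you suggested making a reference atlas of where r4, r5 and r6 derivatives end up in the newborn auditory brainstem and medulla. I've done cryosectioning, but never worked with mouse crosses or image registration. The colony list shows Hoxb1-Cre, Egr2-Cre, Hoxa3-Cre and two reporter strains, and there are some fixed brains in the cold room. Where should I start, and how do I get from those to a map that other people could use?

Start by genotyping and sectioning a few cold-room brains, and ask the colony manager to set up crosses now, since pups take three weeks.

- Check the exact alleles. Egr2-Cre labels r3 and r5, while Hoxb1 drivers can extend caudally. The r5/r6 Hoxa3-Cre transgene misses caudal r6, so comparison with Egr2-Cre gives only rostral r6. Check its edge at E11.5, and mark caudal r6 as untested unless you can get MafB-Cre, which covers it.
- Cross Cre males to homozygous reporter females, ideally tdTomato, aiming for three P0 brains per driver.
- Cut 30 µm coronal series, with DAPI throughout and ChAT for landmarks. Record section order and keep imaging consistent.
- Align sections to your best series using BigWarp in Fiji, annotating nuclei from a developmental atlas.
- Deposit images, outlines, transforms and allele details in the BioImage Archive.

Take one Egr2-Cre brain all the way through first. One finished lineage is a good rotation result.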